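Feeding trials are meant to establish how much of a test prey a predator eats. A bug given only small caterpillars eats them steadily. Give it the same dish after two days on nutritious moth eggs, and it largely ignores them, probably because it still has reserves. Its apparent appetite depends on its previous menu.

Gene deletions are meant to reveal what depends on a gene. But mice raised on vitamin A retain much of a vitamin-induced brain vessel protein after its controlling receptor is deleted, possibly because old protein persists. The receptor looks less necessary than it is.

In each case, a condition established beforehand survives into the measurement and mutes the response.

**Exercise**

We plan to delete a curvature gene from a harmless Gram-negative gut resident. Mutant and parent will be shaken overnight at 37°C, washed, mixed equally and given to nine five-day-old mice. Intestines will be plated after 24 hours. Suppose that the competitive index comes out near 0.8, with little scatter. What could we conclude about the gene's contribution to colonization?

**Solution**

The night in broth precedes this test as the eggs and the vitamin precede theirs, although no common mechanism is implied. It leaves the bacteria in stationary phase, where some shape mutants look normal. The index could therefore flatter the mutant, and the gene, like the receptor, would be underrated. Low scatter is no protection, since all nine mice share the bias.

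We could write only: "With stationary-phase inocula, the index was 0.8 at 24 hours; exponential-phase inocula were not tested." Overnight cultures can hide a severe colonization defect, though how commonly is unknown.

To go further, compete stationary and exponential mixtures side by side, checking morphology and matching viable doses. Run the same mixtures in broth to expose general growth or handling costs. If the log indices differ in mice, report a defect that depends on inoculum phase. If both indices are near one, the gene contributes little in this model at 24 hours.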